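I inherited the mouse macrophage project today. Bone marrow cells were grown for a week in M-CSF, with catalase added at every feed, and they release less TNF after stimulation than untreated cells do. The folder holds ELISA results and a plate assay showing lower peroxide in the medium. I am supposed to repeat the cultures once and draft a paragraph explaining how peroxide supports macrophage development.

My first impulse is to write that the cells ran short of oxidants, but I only have data on the medium. That inference assumes their own production stayed constant for a week. Human monocytes becoming dendritic cells in catalase can end up with a higher internal oxidant signal, apparently by making more. The evidence is thin and may not transfer to mouse macrophages, so I have to measure the direction.

I will pair Amplex UltraRed and peroxidase on supernatants with CellROX on cells from the same wells, early and at harvest. For each mouse, I will subtract each arm's unstained median and divide treated by untreated. Brighter cells alongside lower medium peroxide would still mean the enzyme worked.

The deciding experiment crosses catalase or no catalase with vehicle, MitoQ or DPI, titrated to lower the signal without killing cells. Restored TNF would implicate increased intracellular oxidants, while mimicry or further suppression would suggest oxidant loss. These reagents cannot establish which oxidant is involved or where it arises. The paragraph will wait for that result.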